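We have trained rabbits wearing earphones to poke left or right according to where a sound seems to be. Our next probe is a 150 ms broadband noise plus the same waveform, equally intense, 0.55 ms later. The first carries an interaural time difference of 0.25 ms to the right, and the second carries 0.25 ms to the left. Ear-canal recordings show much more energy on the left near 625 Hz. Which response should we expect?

The usual approach finds long-term phase uninformative and lets the low-frequency level difference decide, but that mistakes one interference notch for the whole spectrum. It would have you predict left.

Instead, compare 2|cos(πf × 0.00080)| for the right ear with 2|cos(πf × 0.00030)| for the left, with f in hertz, across your entire passband. The advantage keeps changing ears. Humans hearing such alternation mostly choose the first sound's side, so provisionally expect right pokes.

A plausible reason is that cochlear filtering makes noise fluctuate deeply, and timing cues during each rise tend to favor the lead. Emphasizing rises would give it an advantage throughout the overlap.

Add a probe with a 0.25 ms delay, matching the interaural difference. The left ear is then never weaker, so expect left pokes. Also run independent noises with matched timing, and subtract those responses to estimate the overlap's contribution.

These expectations rest on limited human evidence. Pilot several delays in your rabbits, rewarding either choice on probes so that you do not train the answer.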